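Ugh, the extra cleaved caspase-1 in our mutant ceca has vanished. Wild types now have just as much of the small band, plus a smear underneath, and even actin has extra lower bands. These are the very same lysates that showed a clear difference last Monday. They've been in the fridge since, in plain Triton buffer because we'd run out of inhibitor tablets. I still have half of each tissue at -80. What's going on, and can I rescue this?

Your lysates have almost certainly degraded in the fridge, given the smear and actin fragments. Cecum is rich in proteases that stay active in Triton and can clip procaspase-1 into similarly sized pieces. Caspase-1 can also process itself after lysis. Adding inhibitors now won't reverse either, but your frozen tissue should be fine.

1. Wait for inhibitors, or borrow some, before touching the tissue. If there's enough, split each piece on dry ice and keep a reserve.
2. Homogenize straight from frozen in ice-cold RIPA, about 10 to 20 µL per mg, with 2x inhibitor cocktail, 1 mM fresh PMSF and 5 mM EDTA. Process both genotypes together.
3. Spin at about 14,000 g for 10 minutes at 4°C, set a little aside for the protein assay, and immediately heat the rest in reducing sample buffer at 95°C for 5 minutes. Speed matters because standard cocktails don't block caspases well.
4. Run the gel that day with a total protein stain, and store single-use aliquots at -80.

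A single actin band and no smear will tell you the prep worked. If breakdown persists, powder the reserve under liquid nitrogen and put it directly into hot 2% SDS buffer.

Treat last Monday's difference as provisional until it repeats, since those lysates lacked inhibitors too, and some cleavage could have happened during preparation.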